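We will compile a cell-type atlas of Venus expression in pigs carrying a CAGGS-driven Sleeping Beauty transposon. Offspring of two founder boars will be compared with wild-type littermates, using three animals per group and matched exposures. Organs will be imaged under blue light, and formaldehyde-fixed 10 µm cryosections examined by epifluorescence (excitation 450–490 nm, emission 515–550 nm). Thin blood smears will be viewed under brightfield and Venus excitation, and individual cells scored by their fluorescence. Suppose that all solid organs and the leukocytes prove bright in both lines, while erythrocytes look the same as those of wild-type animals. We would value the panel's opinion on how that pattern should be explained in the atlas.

Let's follow a red cell from marrow to slide. As an erythroblast it turns its synthesis overwhelmingly to globin, condenses its chromatin and expels its nucleus. As a reticulocyte it clears its ribosomes and much of its other protein. It then circulates for roughly two to three months, unable to replace any Venus it loses. A leukocyte keeps its nucleus and can keep making the reporter.

Could Venus be present but hidden by haemoglobin? With roughly 20 mM haem and a path of 2 µm, we estimate an absorbance of only about 0.03–0.06 at these wavelengths, so filtering costs perhaps 10–20% of the light. Short-range energy transfer to haem could dim it further, perhaps severalfold. That might conceal a trace, but reducing a leukocyte-like signal to wild-type background would probably take tens-fold suppression or more.

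Next our cell is spread and starts drying, which can weaken fluorescence. However, the bright leukocytes have been through the same treatment on the same slide, so general handling damage is a poor explanation. Agreement between both founder lines also argues against an insertion-site effect.

We would therefore record Venus as widespread in solid organs and leukocytes but undetectable in mature erythrocytes. The likeliest explanation is that these cells retain little Venus, because maturation ends synthesis and any inherited protein is not replenished. We would leave open how active CAGGS is in their precursors, which marrow imaging could show. An immunoblot of leukocyte-depleted red cells is needed only if the atlas is to claim that the protein is absent.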